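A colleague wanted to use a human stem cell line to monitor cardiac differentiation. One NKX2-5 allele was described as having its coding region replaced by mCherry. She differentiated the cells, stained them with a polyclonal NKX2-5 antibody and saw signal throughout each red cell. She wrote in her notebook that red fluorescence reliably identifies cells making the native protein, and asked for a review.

Scoring overlap is the natural first move, but it is circular if mCherry carries a leftover in-frame NKX2-5 fragment that the antibody recognizes. Whole-cell staining for a nuclear factor raises that possibility.

She should compare localization in differentiated parental cells, sequence the edited junction, and check retained residues against the immunogen. Any fusion should then be expressed in noncardiac cells and stained. If it reacts, her conclusion needs fresh evidence from an antibody directed at a part of NKX2-5 that the edited allele does not produce. The line may still prove useful.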